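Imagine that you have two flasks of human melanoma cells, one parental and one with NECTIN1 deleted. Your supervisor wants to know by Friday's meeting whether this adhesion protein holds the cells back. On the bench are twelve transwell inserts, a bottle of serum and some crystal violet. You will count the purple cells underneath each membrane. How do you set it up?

Let the cells join up before you invite them to leave. Straight out of trypsin, or scattered thinly, parental cells lack junctions and can cross as readily as the knockout. You would have removed the very brake you meant to measure. So seed them touching, around 120,000 per square centimetre, and starve them on the membrane for twelve hours, with no serum, insulin or IGF1 on either side. Stain a spare for α-catenin to confirm parental junctions. Only then move the inserts over serum and start your clock.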